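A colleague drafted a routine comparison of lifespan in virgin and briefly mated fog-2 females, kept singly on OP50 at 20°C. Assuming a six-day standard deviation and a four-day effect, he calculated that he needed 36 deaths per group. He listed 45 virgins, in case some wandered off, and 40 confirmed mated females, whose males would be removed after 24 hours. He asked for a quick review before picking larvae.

**Review:** The target of 16 × (6 / 4)² = 36 deaths is right, but these cohorts may deliver only about half of it.

The spare virgins cover a minor risk. Few are likely to dry out on the wall, whereas more than half may rupture, extruding the intestine through the vulva. Mating largely prevents this, but removing males after a day does not remove their sperm. Reproduction continues while egg laying deteriorates, and about half the mated females may die from internal hatching.

He should divide 36 by a retention of 0.40–0.45 and start 80–90 per group, or about 110 for caution, with failed matings replaced separately. Because findings elsewhere are mixed, he should verify retention in a pilot covering the whole lifespan.

He should also fix the rupture definition beforehand, log each loss by day and cause, and tabulate the groups separately. Matching totals would not make the survivors comparable. His report should describe lifespan as conditional on avoiding rupture and hatching, and include a second comparison treating both as deaths.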